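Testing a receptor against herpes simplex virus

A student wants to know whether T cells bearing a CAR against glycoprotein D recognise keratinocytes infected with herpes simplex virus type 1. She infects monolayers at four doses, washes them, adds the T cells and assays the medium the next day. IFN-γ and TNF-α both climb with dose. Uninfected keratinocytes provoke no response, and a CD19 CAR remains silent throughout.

These results leave her question open. Glycoprotein D also studs the virions released after washing, and these can activate a CAR themselves. She should omit the keratinocytes and incubate 50,000 T cells with purified virions, at zero and 0.5–8 infectious units per cell, for 24 hours. Cytokine from the specific CAR, but not from CD19 CAR or non-transduced cells, indicates particle recognition. Her coculture signal could then come from cells, particles or both. Claiming infected-cell recognition requires separate evidence, such as surface staining of unpermeabilised keratinocytes together with their specific lysis.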